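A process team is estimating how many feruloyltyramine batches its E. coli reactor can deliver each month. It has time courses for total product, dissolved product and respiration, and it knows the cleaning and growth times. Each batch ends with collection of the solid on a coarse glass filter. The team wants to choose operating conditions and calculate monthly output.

Output equals titer × volume × recovery ÷ cycle time, and cycle time includes filtration. Seeding lowers dissolved product, which appears nowhere in that expression. It leaves titer unchanged and the initial respiration dip in place, yet can clog the filter, lengthening the cycle.

Therefore, let the culture overshoot and nucleate spontaneously, and filter immediately through 16–40 µm sintered glass, since over two days of cold storage impairs filtration. Calculate output from that run's measured time and recovery. The seeding penalty is only qualitatively established, so assigning it a number requires your own paired runs.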